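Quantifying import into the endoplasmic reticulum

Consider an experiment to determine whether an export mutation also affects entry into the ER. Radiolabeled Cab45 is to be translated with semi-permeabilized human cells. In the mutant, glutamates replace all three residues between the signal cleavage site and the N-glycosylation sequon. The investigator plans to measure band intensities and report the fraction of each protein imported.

Glycosylation is a convenient sign of import, but here it gives the wrong answer. In this system, the Cab45 mutant enters the ER and loses its signal peptide without acquiring a glycan. Counting only glycosylated bands would score imported molecules as failures. Other acidic mutants can retain their glycans, and laboratories differ in their findings, so bands must be assigned experimentally for each construct.

Begin with protease protection, which identifies membrane-enclosed protein regardless of glycosylation. Reserve an untreated aliquot. Incubate the remainder on ice with 0.5 mg/ml proteinase K for 1 hour, followed by 250 U/ml benzonase for 10 minutes and 6.25 mM fresh PMSF for 3 minutes. Dilute 1:10 into 1% SDS containing 100 mM Tris, and alternate heating at 95°C with vortexing for 3 minutes.

Next, resolve protected wild type and mutant on a single long gel, with and without PNGase F. Digestion must lower the wild-type band for the test to be valid. Equal shifts mean that the mutant is glycosylated. A smaller or absent shift, with the digested products aligned, identifies a cleaved mutant lacking a glycan.

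Where the assignment remains unclear, include Asn-to-Gln sequon variants of wild type, the motif mutant and a cleavage-blocked protein. For a protein of about 45 kDa, continue electrophoresis until the 17 or 26 kDa marker leaves the gel. A cleaved, unglycosylated mutant migrates with its own Asn-to-Gln variant and ahead of the cleavage-blocked standard.

Then calculate, correcting for dilution and loading:

Fraction imported = protected Cab45 signal / total Cab45 signal in the untreated aliquot.

Allow also for any labeled residues removed with the signal peptide.

Attributing a difference to the motif requires matched glycosylation. A mutant shown to retain its glycan can be compared directly with wild type. For this mutant, report the protected fractions of the intact-motif and glutamate constructs, both in the Asn-to-Gln background.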